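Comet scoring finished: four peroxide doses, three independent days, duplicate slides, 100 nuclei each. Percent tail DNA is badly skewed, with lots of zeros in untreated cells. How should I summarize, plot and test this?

Take the median percent tail DNA for each slide, then average the duplicates to get one value per dose per day. Your n is three, because testing individual nuclei would greatly overstate your precision.

Plot those values against dose, with a color and connecting line for each day and a bar marking the overall mean. Faint individual nuclei behind them will show the skew and any resistant subpopulation.

Test the summaries by ANOVA with dose as a factor and day as a block, followed by Dunnett's comparisons against untreated. In Prism, that is repeated-measures one-way ANOVA matched by day. Report differences with 95% confidence intervals. If your main question is whether damage rises with dose, a linear trend test is usually more powerful. Avoid rank tests, which have very little power with three days.

Keep the zeros, since they are real measurements, and skew among nuclei matters little once summarized. If the spread between days grows with dose, square-root transform the summaries, which handles zeros without an arbitrary offset. If untreated medians are all zero, use slide means throughout instead. Report unscorable hedgehogs separately for each dose, because silently dropping them can flatten the top of the curve.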